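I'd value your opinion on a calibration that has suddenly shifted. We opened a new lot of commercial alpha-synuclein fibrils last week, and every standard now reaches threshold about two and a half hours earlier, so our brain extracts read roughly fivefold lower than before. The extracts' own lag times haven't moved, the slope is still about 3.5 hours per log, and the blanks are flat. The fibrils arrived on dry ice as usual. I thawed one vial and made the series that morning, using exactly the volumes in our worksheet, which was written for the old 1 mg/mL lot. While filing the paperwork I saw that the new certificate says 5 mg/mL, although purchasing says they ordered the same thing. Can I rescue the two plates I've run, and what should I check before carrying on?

Yes, both plates should be recoverable. Your standards almost certainly contained five times more fibril than the worksheet assumes. Fivefold is 0.7 log, which at 3.5 hours per log predicts a shift of 2.45 hours, just what you saw.

Multiply each standard's concentration by five and refit, or equivalently multiply the extract estimates by five. Flag any extracts that fall below the corrected lowest standard, and keep the original analysis with a note explaining the change.

Before carrying on:

1. Confirm that the vial label and lot number match the certificate, and that both lots state concentration on the same basis, usually monomer equivalents. Ask the supplier if anything disagrees.
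2. Dilute one part of well-mixed stock with four parts of your usual diluent, then follow the existing volumes.
3. Run that series beside the old lot, if any remains, with two or three previously measured extracts. The curves should roughly overlap. If a reproducible offset remains, establish a conversion factor, since equal fibril mass doesn't guarantee equal seeding activity.
4. Freeze the remaining stock in single-use aliquots according to the supplier's instructions.

Make lot number and stock concentration required entries on the worksheet, so that the first dilution is calculated each time.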